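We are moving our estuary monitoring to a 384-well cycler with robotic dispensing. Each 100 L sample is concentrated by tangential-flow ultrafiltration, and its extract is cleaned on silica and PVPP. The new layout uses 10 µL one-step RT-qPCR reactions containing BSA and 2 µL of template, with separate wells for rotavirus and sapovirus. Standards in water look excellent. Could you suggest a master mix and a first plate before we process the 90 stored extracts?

Put T4 gene 32 protein (gp32) in the mix alongside the BSA. On any cycler, humic substances that survive your columns can suppress RNA detection, and standards in water cannot reveal this. BSA may win back only a cycle, whereas gp32 can win back several, probably by helping reverse transcription.

Use final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. For every hundred 10 µL reactions, add 2.5 µL of 10 mg/mL gp32 and 20 µL of 20 mg/mL BSA to the bulk mix. Use it for standards too.

Support for this recipe is limited and varies between labs, so make your first plate a check. Spike each virus's RNA into your worst extracts and into water, and run triplicates with no additive, BSA, gp32, and both. Calculate extract Ct minus water Ct, accounting for native virus, and choose the mix with the fewest failures and smallest delay.

Afterward, keep spiking every sample with both targets. Dilute or repurify those delayed beyond about two cycles, and call negatives that remain inhibited inconclusive.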